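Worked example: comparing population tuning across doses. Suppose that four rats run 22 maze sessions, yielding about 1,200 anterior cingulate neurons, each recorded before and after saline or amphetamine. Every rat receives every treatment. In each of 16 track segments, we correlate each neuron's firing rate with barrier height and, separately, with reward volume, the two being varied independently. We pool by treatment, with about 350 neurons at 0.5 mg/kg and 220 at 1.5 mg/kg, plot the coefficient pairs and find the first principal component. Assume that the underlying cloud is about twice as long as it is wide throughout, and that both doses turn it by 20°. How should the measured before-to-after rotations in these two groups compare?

Let's ask whether having 350 neurons in one group and 220 in the other could manufacture a difference. Sample size affects how precisely we find the long axis, but it doesn't push that axis clockwise or anticlockwise. The danger would be a nearly round cloud, whose direction is unstable.

Our cloud is twice as long as it is wide, so its variances are in a ratio of four to one. For a roughly Gaussian cloud, the angular standard error in radians is about two thirds divided by the square root of the neuron count. That gives roughly 2.0° for 350 neurons and 2.6° for 220. Treating before and after as independent, we get errors on the rotations of about 2.9° and 3.6°, and about 4.6° on their difference. Recording the same neurons twice should reduce these, while shared variation within sessions could raise them somewhat. Either way, the imbalance itself adds less than a degree of scatter to the smaller group.

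So we expect both groups to show about the same 20° rotation, with the 1.5 mg/kg estimate slightly noisier. Differences of around 5° in individual segments would be ordinary sampling variation, and the unequal counts will not create a systematic dose effect.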